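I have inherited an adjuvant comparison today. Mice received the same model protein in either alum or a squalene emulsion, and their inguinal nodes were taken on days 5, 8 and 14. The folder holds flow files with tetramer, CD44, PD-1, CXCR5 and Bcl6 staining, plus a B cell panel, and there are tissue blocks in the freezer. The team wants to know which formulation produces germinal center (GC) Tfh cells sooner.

A quick count of Bcl6-positive PD-1^hi CXCR5^hi cells could hand the win to whichever adjuvant merely primes more T cells. In flu-draining nodes, such cells turn up ahead of GCs, with Bcl6 about equal to that of their PD-1+ CXCR5+ neighbors. That gate only reaches its far higher level as GCs mature. My day 5 cells could be at the earlier stage.

So I need two things for each group and day. First, I need proof of GCs, which means counting GC B cells and cutting the blocks to look for GL7+ IgD-negative patches. Second, I need the amount of Bcl6. I'll lock the negative, intermediate and high gates on tetramer-positive CD44^hi CD4+ cells, export mean intensities, and work out (high − naive) / (intermediate − naive). I'll keep the raw values alongside, in case an adjuvant moves the intermediate population itself.

Onset will be the first harvest with GCs and a ratio convincingly above 1. I can't borrow the influenza calendar for a protein vaccine, and other groups' findings are inconsistent anyway. I'll check in each arm whether brightness really climbs as GCs develop.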